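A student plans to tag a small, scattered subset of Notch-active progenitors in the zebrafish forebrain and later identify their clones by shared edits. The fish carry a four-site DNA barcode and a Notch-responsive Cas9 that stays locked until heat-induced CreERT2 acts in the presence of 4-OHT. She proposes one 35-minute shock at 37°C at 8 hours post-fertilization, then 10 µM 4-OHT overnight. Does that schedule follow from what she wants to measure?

Start from how an edit arises. Heat supplies CreERT2, 4-OHT lets it unlock Cas9, and Notch activity drives the Cas9 that cuts the barcode. An edited cell therefore needs both successful induction and signalling in its history. An unedited cell may have lacked either.

In this system, one shock leaves roughly four-fifths of mappable brain barcodes unedited in fish selected for the Cas9 marker. That is a problem for anyone who needs most descendants of signalling cells marked, because missed lineages look as though they never signalled. Such a project needs the early shock followed by 16 short, closely spaced pulses, which edits most barcodes.

The student, however, wants only a scattered subset and will draw her conclusions from the edited cells. A minority of edited barcodes is exactly what she needs. Cycling would label far more cells and favour deletions spanning several sites, removing detail she needs to tell clones apart.

Her schedule follows from her aim. She should give the one shock, incubate overnight in 4-OHT at 28.5°C, and raise the marker-positive fish.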